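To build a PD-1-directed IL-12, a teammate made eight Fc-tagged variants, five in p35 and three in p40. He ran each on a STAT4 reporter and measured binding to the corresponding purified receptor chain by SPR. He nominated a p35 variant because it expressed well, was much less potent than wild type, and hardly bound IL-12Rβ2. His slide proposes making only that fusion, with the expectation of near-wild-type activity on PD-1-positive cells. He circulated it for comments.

Measure how all eight variants bind intact cells carrying both receptor chains before nominating one. Titrate them beside wild type from roughly 10 pM to 1 µM, detect the Fc by flow cytometry, and subtract staining of receptor-negative cells. Confirm on activated T cells, and favor variants that bind very poorly but still signal at high concentrations.

His SPR result leaves out IL-12Rβ1, which probably captures IL-12 through p40 before p35 recruits IL-12Rβ2. His nominee has an intact p40 and may therefore coat cells normally. If so, a PD-1 anchor should add almost no potency, and bystander cells may soak up the drug. The three p40 variants are the likelier candidates, because an antibody can stand in for failed capture.

This mechanism is inferred from few designs, and a mild p35 mutation might behave differently. He should check his shortlist on PD-1-positive and PD-1-negative reporters, calculating EC50(irrelevant-antibody fusion) / EC50(anti-PD-1 fusion). A useful candidate gives a ratio well above one only when PD-1 is present.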